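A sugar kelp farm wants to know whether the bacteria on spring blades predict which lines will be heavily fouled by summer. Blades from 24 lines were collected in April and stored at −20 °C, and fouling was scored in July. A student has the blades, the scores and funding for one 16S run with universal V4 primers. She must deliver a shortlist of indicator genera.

**Why not swab the blades and use a soil kit?**

Swabs rupture kelp cells, and bead beating can increase chloroplast carryover. The primers amplify chloroplast 16S, leaving fewer bacterial reads, so scarce indicators may appear absent.

**How should she obtain the DNA?**

She should shake 1.5–5 g of thawed blade, excluding growth zones, in sterile PBS with 1% detergent–enzyme biofilm remover (BFR Peroxyvir) for two hours at 25 °C and 180 rpm. Spinning at 300 × g for 15 minutes removes debris. Spinning the supernatant at 10,000 × g for 10 minutes at 4 °C collects bacteria. She should try the bead-free QIAamp Fast DNA Stool kit on that pellet, because with alginate-rich kelp, removing inhibitors matters more than yield.

**What must she check before trusting a shortlist?**

Evidence for this approach covers few species, so she should pilot triplicate pieces with reagent blanks, checking bacterial reads, chloroplast fraction and shared taxa. Recovery methods shift abundances, so every line needs identical handling, and her indicators may not transfer to swabbed samples.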